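**Handout: Sharing a fixed supply**

When several components need the same limited thing, adding more of one can starve another.

Some rapid test strips use one antibody both to label a target and to catch it. Adding more gold-tagged antibody can weaken the line, probably because it covers the sites by which the target would be caught.

In yeast, enzymes can be anchored on fat droplets to boost a pathway. Anchoring several can yield less than anchoring the best one alone, probably because there is only so much surface to occupy.

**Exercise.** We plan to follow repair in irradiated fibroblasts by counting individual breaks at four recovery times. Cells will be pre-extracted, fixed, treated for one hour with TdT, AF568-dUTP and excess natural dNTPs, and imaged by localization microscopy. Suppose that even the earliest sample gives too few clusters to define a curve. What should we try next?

**Solution.** Two kinds of building block depend on one enzyme, and only one is visible. In such a contest, the slower or scarcer entrant loses ground. Here the additions made at each DNA end correspond to the target's sites or the droplet's surface. Natural nucleotides probably take them much faster than the bulky dye nucleotide, leaving some tails entirely dark. Breaks are then undercounted, and unrepaired ones could pass for repaired.

The strip needs less label, but here the label is the loser and needs more. Use 50 µM dye-dUTP against 10 µM total dNTPs, for about 12 hours at 37 °C in a dark, humid chamber. On identically irradiated coverslips, vary the dNTPs and time, and choose conditions where background-subtracted counts level off while a no-TdT control stays low.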